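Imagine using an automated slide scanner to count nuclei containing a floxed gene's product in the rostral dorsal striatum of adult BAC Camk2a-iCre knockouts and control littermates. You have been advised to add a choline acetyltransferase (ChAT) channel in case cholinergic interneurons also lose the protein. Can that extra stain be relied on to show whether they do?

Yes. A scanner's total pools all cell types, and this driver recombines in roughly 80% of cholinergic interneurons besides projection neurons.

Let C be ChAT-positive cells per square millimeter and p the fraction containing your protein. Double-positive density is D = C × p, so p = D/C. Cell death lowers C, whereas deletion in survivors lowers p. For an expressed gene, expect p to fall to around a fifth of control once old protein clears.

Co-stain matched sections from both genotypes. If C holds while p falls, include interneuron deletion among the possible causes of any phenotype.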